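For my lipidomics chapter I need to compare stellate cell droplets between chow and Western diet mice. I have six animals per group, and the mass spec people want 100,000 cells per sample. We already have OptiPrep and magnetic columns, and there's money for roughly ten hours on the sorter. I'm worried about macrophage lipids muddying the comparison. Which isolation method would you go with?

I'd use OptiPrep followed by a short, gentle sort. Lipid-laden macrophages can float with stellate cells, so a gradient alone would contaminate your Western diet samples more than your controls and could create a false diet effect.

After pronase/collagenase perfusion, float the cells through roughly 11.5% iodixanol at 1,400 g for 20 minutes with the brake off. Sort singlets that are negative for CD45 and a far-red viability dye, and positive for retinoid fluorescence (405 nm excitation, 450/50 filter). Check that CD45 staining survives your digestion. Use a 130 micron nozzle at about 10 to 12 psi if available, and start with generous retinoid and scatter gates, since tight gates select on the very droplets you are comparing.

Ten hours should cover it, because each enriched sample should take around 20 minutes. Spend two hours on a pilot with a spare mouse from each diet, then run three sessions of about two and a half hours, each with two mice per group. Aim for 150,000 cells to allow for losses. In the pilot, confirm under the microscope that sorted cells still have intact droplets, and check purity by desmin staining or qPCR for Lrat and Adgre1. In fatty, fibrotic liver, the enlarged, green-autofluorescent cells with the highest side scatter can emerge opaque and without distinct droplets, so inspect the medium and high bands separately. If yours do, cap side scatter on a linear axis for both groups, and report that this may exclude the most lipid-rich cells and still admits some opaque ones.

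If sorting still damages too many cells or yields too few, switch both groups to OptiPrep plus CD45 magnetic depletion, and use the sorter time to measure purity. That is gentler and usually recovers more cells, though it leaves more endothelial cells and debris.

Collect and wash in serum-free buffer, count, snap-freeze and store at minus 80, protected from light. Include a sheath fluid blank, and ask the facility about tubes and internal standards. Tell them you want retinyl esters, which may need a separate method. At this cell number you will be measuring whole-cell lipids, so use retinyl esters, triglycerides and cholesteryl esters as your droplet readout, and remember that the gradient misses stellate cells that have lost most of their lipid.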